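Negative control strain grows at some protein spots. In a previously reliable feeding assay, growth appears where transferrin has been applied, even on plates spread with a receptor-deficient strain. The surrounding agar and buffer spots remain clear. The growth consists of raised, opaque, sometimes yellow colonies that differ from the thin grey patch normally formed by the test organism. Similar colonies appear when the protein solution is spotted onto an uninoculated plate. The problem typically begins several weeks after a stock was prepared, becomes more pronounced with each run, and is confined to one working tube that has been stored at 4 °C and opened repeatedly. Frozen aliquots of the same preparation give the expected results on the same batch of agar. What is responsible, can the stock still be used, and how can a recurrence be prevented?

The working tube is contaminated with microbes, probably introduced during repeated opening and able to multiply at 4 °C. Growth on uninoculated agar confirms this.

Discard the tube. Filtering would remove the cells but leave any proteases, siderophores and damaged transferrin, which could still distort results. The frozen aliquots remain usable, and assays run with the suspect tube should be repeated.

To prevent a recurrence:

1. Sterilise new stocks through a low-binding 0.22 µm filter, and never autoclave them.
2. Freeze single-use aliquots at −20 °C or below, and discard leftovers after thawing.
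3. Use sterile tips and diluent, and avoid azide, which would inhibit the test organism.
4. Include a protein spot on uninoculated agar in every run, alongside the receptor-deficient control.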